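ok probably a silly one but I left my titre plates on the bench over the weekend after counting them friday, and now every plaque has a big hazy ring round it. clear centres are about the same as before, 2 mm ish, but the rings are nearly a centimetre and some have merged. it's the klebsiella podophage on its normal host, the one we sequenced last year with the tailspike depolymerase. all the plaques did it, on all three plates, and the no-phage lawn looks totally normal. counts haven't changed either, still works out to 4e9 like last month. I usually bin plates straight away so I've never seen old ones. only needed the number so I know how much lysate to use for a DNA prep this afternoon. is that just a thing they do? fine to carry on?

Yes, that's just a thing they do, and you're fine to carry on. Expanding halos are classic for a Klebsiella phage with a depolymerase. The clear centre stops growing as the lawn reaches stationary phase, but phage and free tailspikes keep diffusing outwards and stripping capsule off living cells, which makes the lawn look hazy. Friday's count stands.

At 4e9 PFU/ml, a typical 40 to 45 kb podophage genome works out to roughly 0.18 µg of DNA per ml, so 10 ml holds around 1.8 µg before prep losses. Take a photo before you bin the plates, as it's a nice illustration of the depolymerase activity.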